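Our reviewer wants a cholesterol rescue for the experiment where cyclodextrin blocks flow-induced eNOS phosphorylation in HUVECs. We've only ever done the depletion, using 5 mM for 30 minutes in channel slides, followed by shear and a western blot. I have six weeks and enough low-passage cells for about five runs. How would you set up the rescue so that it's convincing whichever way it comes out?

I'd deplete as usual, then reload with cholesterol-saturated methyl-β-cyclodextrin (MβCD), starting at 2.5 mM MβCD for an hour at 37°C in serum-free medium. Premade complex is easiest, but check whether the stated mass means cholesterol or total powder.

Spend one run comparing 30, 60 and 90 minutes of reloading in your channel slides. Choose the time that brings cholesterol per mg protein closest to baseline by Amplex Red, since overloading can also suppress eNOS. Use three runs for the experiment and keep one spare.

Run four groups, each static and sheared: mock-treated, depleted then held in serum-free medium, depleted then reloaded, and complex alone. The second controls for spontaneous recovery, so confirm in the pilot that the block survives the wait. Match all medium changes and pipette gently, because flushing a channel is itself a shear stimulus.

Blot for your phosphosite and total eNOS, and decide beforehand that the main comparison is the shear response in reloaded versus depleted cells. Measure cholesterol in parallel slides and photograph the monolayers every run.

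Recovery then supports cholesterol dependence. To make a failure informative, include VEGF-stimulated mock and reloaded slides. Normal cholesterol and VEGF responses would suggest lasting disruption of flow sensing. Losing both responses suggests general damage, so use the spare run to try 2.5 mM depletion.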